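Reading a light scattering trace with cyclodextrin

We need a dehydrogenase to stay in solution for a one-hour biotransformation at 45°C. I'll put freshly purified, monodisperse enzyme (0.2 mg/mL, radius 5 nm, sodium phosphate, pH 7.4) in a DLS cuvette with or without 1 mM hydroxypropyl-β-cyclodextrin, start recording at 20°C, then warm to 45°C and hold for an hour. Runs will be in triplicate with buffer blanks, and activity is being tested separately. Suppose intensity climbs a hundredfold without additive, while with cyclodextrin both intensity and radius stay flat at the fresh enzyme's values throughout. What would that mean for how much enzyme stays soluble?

It depends on whether anything could hold the trace flat while enzyme was being lost. The cyclodextrin is an extra scatterer present in only one cuvette, so consider its contribution first. At 1 mM it amounts to about 1.4 mg/mL, seven times the protein by mass, but scattering scales with concentration times molecular mass. A 5 nm enzyme is roughly a hundred times heavier per molecule, leaving the additive with only several percent of the signal. Cyclodextrin clusters could scatter more, but they would not reproduce the fresh enzyme's intensity and radius.

Protein could also leave the beam by settling or sticking to the walls, so that the remaining molecules still read 5 nm. That would be a real objection if you had radius alone, or only an endpoint. Here, removing protein would lower the intensity, and forming suspended aggregates would raise it. Since recording starts at 20°C, you would also see anything that happened during warming. Growth and loss would have to cancel for the whole hour, in three runs, without moving the radius, which is very hard to arrange.

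Heating does lower water's viscosity by about forty percent, but the usual temperature setting in the software accounts for that, and so little cyclodextrin barely changes it. Viscosity could not conceal a hundredfold intensity rise anyway. That rise in the control does not tell you what fraction aggregated, because a small mass of large particles can dominate the scattering. The same sensitivity is what makes an unchanged trace so persuasive.

I would take the result at face value: with cyclodextrin, essentially all the enzyme stays soluble at its original size for the hour at 45°C, within the precision of your intensity measurement. You can be quite sure of that for this buffer and concentration. Whether it remains catalytically competent is covered by your separate assay, and the solubility conclusion needs no further experiment.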